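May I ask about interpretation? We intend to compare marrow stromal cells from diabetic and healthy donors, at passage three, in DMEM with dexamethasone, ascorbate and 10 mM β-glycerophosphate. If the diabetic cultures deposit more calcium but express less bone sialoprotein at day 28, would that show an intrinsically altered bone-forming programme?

You are supplying one ingredient heavily, and processes pushed past their optimum lose useful output. In subtractive hybridization, overlong annealing uses up the strands needed to build the final library.

Your overdriven input could be phosphate. Its release varies with donor, culture age and feeding, and it can both precipitate calcium and shift osteoblast markers, although bone sialoprotein does not reliably track either phosphate dose or mineralization. Unequal exposure could thus masquerade as an altered programme.

Other groups' findings vary, so check. Repeat with 3 mM sodium phosphate at pH 7.4 replacing β-glycerophosphate, plus induced RNA controls without added phosphate. Confirm similar phosphate levels in spent media. Measure calcium and phosphate colorimetrically in acid extracts, and read molar ratios well below 1.63 as probable precipitation, even with normal infrared spectra.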